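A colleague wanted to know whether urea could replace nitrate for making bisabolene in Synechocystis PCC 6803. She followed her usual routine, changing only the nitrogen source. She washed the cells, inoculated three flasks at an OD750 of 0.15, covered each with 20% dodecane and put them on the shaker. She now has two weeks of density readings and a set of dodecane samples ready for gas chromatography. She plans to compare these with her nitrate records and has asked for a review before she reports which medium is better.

These flasks cannot settle the question, because the routine assumes that dodecane is equally well tolerated in both media. An overlay that is nearly harmless on nitrate can inhibit dilute cultures on urea. So few cells probably make little product to trap in the first days, while an early growth setback lowers production later. She could end up blaming urea for a loss that later solvent addition would reduce.

She should repeat the work as follows.

1. Wash the cells twice in nitrate-free medium and inoculate at an OD750 of 0.15.
2. Match the nitrogen supply, using 2 mM nitrate for each 1 mM urea. Start with 1 mM urea and feed the same amount about every four days, with matching nitrate feeds.
3. In each medium, run triplicates with 20% (v/v) dodecane added immediately, added at 72 hours, or omitted. Once added, leave it on.
4. Divide each overlaid culture's growth by that of its overlay-free control in the same medium. A ratio well below one indicates solvent inhibition, whereas poor growth without solvent points to the medium.
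5. Calculate titer as (overlay concentration × remaining overlay volume + product removed in earlier samples) ÷ culture volume.
6. Choose the timing with the highest titer, since yield per cell can hide lost growth. If inhibition persists, try later addition or a denser inoculum. If immediate addition does no harm, she can keep it.

Only then should she compare the media, each at its best timing. Urea may still yield less.

The evidence for waiting is limited to dodecane in Cyanothece PCC 7425, and it is unknown whether higher density or acclimation to urea explains the benefit. For her strain, 72 hours is a starting point, and these controls will show whether it helps.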